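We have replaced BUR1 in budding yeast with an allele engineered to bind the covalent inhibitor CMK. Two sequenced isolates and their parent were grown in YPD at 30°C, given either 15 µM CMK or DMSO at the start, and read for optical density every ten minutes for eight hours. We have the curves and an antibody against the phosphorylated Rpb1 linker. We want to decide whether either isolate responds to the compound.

A single dose of CMK in liquid may inhibit a sensitized kinase only briefly. Substrate phosphorylation drops within 15 minutes but can partly return by 60–90 minutes, about one cell cycle.

Suppose cells normally grow at rate r, stop completely for time t, and then resume. Over a run of length T,

ln(final OD / initial OD) = r(T − t),

so the average rate relative to the control is 1 − t/T. Even a complete one-hour arrest leaves an eight-hour average near 90% of normal. Your curves therefore cannot rule out sensitivity.

The likely, unproven cause is that cells make new kinase while free drug is lost. A useful assay must keep t close to T. On agar, a few cells draw on a large drug reservoir, and growth can stay blocked for days. This leads to the procedure.

1. Add 10 mM CMK in DMSO to cooled YPD agar at 1:1,000, giving 10 µM. Pour controls with 0.1% DMSO.
2. Match the densities of the isolates and parent. Spot threefold dilutions on both plates, going far enough to get separate colonies.
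3. Incubate at 30°C and photograph daily for two to three days.
4. Score colony size and the last dilution that grows against each strain's own DMSO control, since the mutations alone may weaken Bur1.
5. Accept an isolate that grows on DMSO but barely or not at all on CMK, provided the parent is unaffected. Titrate CMK in agar if the answer is unclear.
6. Give log-phase cells 20 µM CMK and blot for linker phosphorylation before dosing, at 15 minutes, and at intervals through 90 minutes. For longer inhibition, try redosing every 20–30 minutes, treating the parent identically and verifying by blot.

Results differ among laboratories, so compare your plates with your curves to check that this reasoning fits your isolates.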